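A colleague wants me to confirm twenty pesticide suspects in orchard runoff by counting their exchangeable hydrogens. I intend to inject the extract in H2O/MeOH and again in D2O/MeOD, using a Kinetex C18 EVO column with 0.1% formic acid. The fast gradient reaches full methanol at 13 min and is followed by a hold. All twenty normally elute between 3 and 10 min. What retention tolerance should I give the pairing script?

The case I'd worry about is a long-tailed anionic surfactant in the methanol hold, because those can elute up to about 10 min earlier once the solvents are deuterated. My last pesticide comes off three minutes before the hold even begins. Within a fast gradient, peaks typically move no more than a few tenths of a minute, and a broad tolerance would just invite false pairs. I'll give the script a 0.4 min window around each normal retention time, search for the predicted labelled masses, and review any unmatched suspects by hand.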